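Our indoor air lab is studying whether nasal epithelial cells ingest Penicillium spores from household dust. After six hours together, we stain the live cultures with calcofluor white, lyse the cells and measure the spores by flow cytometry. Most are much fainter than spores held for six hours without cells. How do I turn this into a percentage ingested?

Brightness reflects both dye access and the state of the spore wall. Epithelial cells can leave Aspergillus conidia faint without ingesting them, so even time-matched cell-free controls can greatly exaggerate uptake. Penicillium may differ, so check whether visibly external spores are faint too.

For your percentage, prelabel the spores, fix after coculture, and mark host membranes with fluorescent wheat germ agglutinin. Collect confocal z-stacks spanning the cells, and count spores as ingested only when side views show complete enclosure. Calculate 100 × ingested / (ingested + surface-bound).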